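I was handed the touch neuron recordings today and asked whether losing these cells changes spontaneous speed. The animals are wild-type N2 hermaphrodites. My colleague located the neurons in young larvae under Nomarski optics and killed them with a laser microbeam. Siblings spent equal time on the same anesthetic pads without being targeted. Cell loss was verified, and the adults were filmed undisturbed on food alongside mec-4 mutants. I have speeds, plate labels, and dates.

Could my controls be slow already? That would worry me with miniSOG, whose expression in touch neurons can impair crawling even in darkness. Labs differ on that, so I would check dark carriers against transgene-free worms. But these animals are N2, and the cells were killed by laser. There is no construct to impair the siblings, and mounting is matched.

I will go ahead and calculate operated minus mock-operated speed, with a confidence interval allowing for plate and day. Provided the mec-4 animals are slow, I can read that difference directly.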